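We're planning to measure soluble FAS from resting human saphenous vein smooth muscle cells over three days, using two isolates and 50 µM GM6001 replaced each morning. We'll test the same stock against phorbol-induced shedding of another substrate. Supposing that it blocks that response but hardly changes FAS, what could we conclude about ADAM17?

Best answer: Your control and your question concern different reactions. Showing that a tool works on one process leaves open whether it works on another, so a blank result in the second remains ambiguous.

The phorbol test would show that your stock stops a rapid, induced cleavage. Yet in vascular smooth muscle cells, GM6001 and BB-94 can both spare most basal FAS release over days, even though ADAM17 contributes substantially. The explanation isn't known. Reading your result as "ADAM17-independent" would risk a false negative.

You could conclude only that the drug had little effect. To judge ADAM17, repeat the collection in cells stably expressing each of two independent shRNAs, against a non-targeting control, with depletion confirmed before and after. Reduced FAS per cell with both would establish dependence, though not direct cleavage. Suppression by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, would add support, provided that caspase-3 shows no apoptosis.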